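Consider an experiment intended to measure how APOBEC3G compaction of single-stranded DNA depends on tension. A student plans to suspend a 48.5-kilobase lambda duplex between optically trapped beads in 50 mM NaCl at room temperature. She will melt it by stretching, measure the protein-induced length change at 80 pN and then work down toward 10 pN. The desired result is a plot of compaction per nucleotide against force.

The tether must first be reduced to one strand. Stretching leaves the melted complement in place, and at 80 pN its presence increases APOBEC3G-induced shortening by about an order of magnitude. Melted duplex must also be kept above about 60 pN, which puts most of the intended plot out of reach.

To prepare the substrate, clamp the duplex at 50 pN and supply T7 DNA polymerase without nucleotides, so that its exonuclease activity degrades the complement. Exchange into the measurement buffer and record protein-free extensions at each chosen force. Then measure the equilibrated extension at each force in 50 nM APOBEC3G. For N single-stranded nucleotides, the shortening per nucleotide is (bare extension − bound extension)/N.

Expect about four times more shortening at 10 pN than at 80 pN. A rapid release after equilibration at high force misses this stronger compaction, so it cannot replace the low-force measurements. Below about 10 pN, secondary structure matters and binding can lengthen the tether.

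Construct the entire plot, including its 80 pN point, from the exonuclease-treated substrate.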